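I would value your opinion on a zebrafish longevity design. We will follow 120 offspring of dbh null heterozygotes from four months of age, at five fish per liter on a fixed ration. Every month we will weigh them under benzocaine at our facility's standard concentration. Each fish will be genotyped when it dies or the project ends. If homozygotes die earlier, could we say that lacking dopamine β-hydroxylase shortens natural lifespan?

Your animals will repeatedly undergo a treatment whose safety is assumed from experience with normal stock. A survival curve records deaths from handling along with all the others, so a group that withstands the handling poorly will appear short-lived. Each monthly weighing could thus remove homozygotes, and you might report premature aging in fish that would have lived on if left alone.

My grounds come from a related anesthetic. Tricaine at the customary 0.16 mg/ml often kills adult dbh homozygotes, although they survive 0.08 mg/ml. Because the mechanism is unknown, I can only suspect benzocaine, and I cannot promise that halving it would be safe. Homozygote deaths bunched just after weighings would support the suspicion, as would better survival in tanks that are never anesthetized.

For the lifespan claim, keep a cohort free of anesthesia and weigh those fish awake in a tared beaker of water. Do not borrow them for breeding, since homozygotes sometimes die during or shortly after mating. Where brief anesthesia is unavoidable, arrange with your veterinarian to use buffered tricaine and record recovery each time, because monthly repetition is untested. As you will not know who is who, give every such fish 0.08 mg/ml from the outset, and check it later that day and the following morning.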